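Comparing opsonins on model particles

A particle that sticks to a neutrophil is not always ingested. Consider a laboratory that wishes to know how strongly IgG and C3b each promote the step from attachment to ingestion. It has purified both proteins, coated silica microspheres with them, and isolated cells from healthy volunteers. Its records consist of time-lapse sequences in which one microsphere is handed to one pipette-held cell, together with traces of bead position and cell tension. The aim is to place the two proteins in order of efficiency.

Such records explain the mechanics of engulfment but cannot establish its frequency after a free encounter. Under the pipette, both coatings are readily engulfed, with similar speed and cortical tension. In suspension, bound C3b particles are internalized less efficiently than bound IgG particles. Efficiency must therefore be measured in freely mixed samples, as the share of cell-associated fluorescence that survives quenching from outside.

First, link an Atto647-bearing oligonucleotide covalently to the microspheres and opsonize them to matching densities. Unopsonized microspheres serve as the control, and an unquenched second dye such as FITC follows overall association.

Next, agitate about ten particles per cell in serum-free medium at 37°C. An incubation of 10–25 minutes is a suitable start. Adjust the coating to remain below the uptake plateau, where differences disappear.

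Arrest uptake on ice and prepare two equal aliquots. One receives buffer, and the other receives the complementary oligonucleotide conjugated to BlackBerry Quencher at a final 1 µM. Both are fixed after ten minutes on ice.

Finally, collect cells and free particles in the same cytometer run and gate them separately. Then calculate:

Internalized fraction = (Q/U − r)/(1 − r)

Here Q and U are the background-subtracted mean Atto647 intensities of all neutrophils with and without quencher. The residual r is the corresponding ratio for free particles and should approach zero. The equation assumes that the dye is equally bright inside the cell. Comparisons are made within donors. The percentage of fluorescent cells is unsuitable, since a single internal particle preserves positivity.

Confocal imaging should confirm particle location. Adhesion and spreading, scored separately after 30 minutes on equivalently coated coverslips, provide an independent test. Expect most cells to adhere to both surfaces and fewer to spread on C3b.

No general factor converts pipette counts into suspension values, and imposed contact is only a suspected explanation. The ranking may also fail for bacteria, which are readily ingested when coated with C3b.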